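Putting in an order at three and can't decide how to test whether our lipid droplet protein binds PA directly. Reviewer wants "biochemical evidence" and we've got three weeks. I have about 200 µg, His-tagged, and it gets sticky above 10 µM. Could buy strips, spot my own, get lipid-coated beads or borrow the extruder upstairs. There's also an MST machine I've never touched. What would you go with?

Borrow the extruder and do liposome flotation. It tests direct binding in a bilayer, and aggregates stay at the bottom, whereas in a pelleting assay they would look like binding. Order POPC, POPA, POPS, 100 nm filters and a little rhodamine-PE to track the liposomes, and book an ultracentrifuge today.

Compare PC alone, PC with 10% and 20% PA, and PC with 20% and 40% PS to control for charge. Include a no-liposome sample. Incubate 1 µM pre-spun protein with 1 mM lipid in 150 µL of HEPES buffer with 150 mM NaCl for 30 minutes. Bring this to 30% sucrose, overlay with 25% sucrose and then buffer, and spin at about 200,000 g for an hour. Run top and bottom fractions on a gel or anti-His blot.

For a 50 kDa protein, that uses 7.5 µg per tube, so three repeats take 135 µg and leave enough for a pilot. Use low-binding tubes, and do the pilot in week one.

Without an ultracentrifuge, I'd use PA beads alongside control beads, though stickiness may raise the background. Strips are only supporting evidence, and I'd skip learning MST with a sticky protein on this deadline. If the reviewer specifically wants a droplet surface, add triolein to the order and float artificial droplets made with and without PA.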